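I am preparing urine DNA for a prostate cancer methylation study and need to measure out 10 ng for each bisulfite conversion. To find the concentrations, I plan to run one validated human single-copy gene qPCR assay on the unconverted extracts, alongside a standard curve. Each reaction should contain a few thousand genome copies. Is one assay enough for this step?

Yes. Paired assays matter when calling methylation in low-input urine DNA, where different regions and strands of one island often detect different prostate cancer patients.

You are measuring total human DNA before conversion. The target is plentiful, so chance dropout is not an issue. Its amplification does not depend on methylation, patchy or otherwise, and there has been no bisulfite reaction to leave incomplete.

Run your single assay, read each concentration from the standard curve, and divide 10 ng by that concentration to get the volume for each conversion.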